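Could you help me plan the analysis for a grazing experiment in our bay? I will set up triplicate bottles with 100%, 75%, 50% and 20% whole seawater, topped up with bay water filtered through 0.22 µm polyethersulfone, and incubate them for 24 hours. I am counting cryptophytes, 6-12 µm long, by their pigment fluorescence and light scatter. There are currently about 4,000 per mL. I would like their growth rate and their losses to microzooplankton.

You can use the standard dilution analysis. Filtrate complicates the starting abundance when the target is prokaryotes, because about a tenth of those in coastal water are small or slender enough to pass a 0.22 µm membrane. Your cryptophytes are dozens of times wider than the pores, and heterotrophic bacteria will not appear in your pigment gate. The diluent therefore contributes none of the cells you count, and no passage term is needed.

1. Collect all the water together and handle it gently, since both cryptophytes and their grazers are fragile. Prepare the filtrate under low pressure.
2. Fill the bottles in your planned proportions. Add the same nutrient supplement to each so that growth does not depend on dilution, and keep three extra whole-water bottles without nutrients.
3. Count the whole water at the start to obtain N. Each bottle begins at N₀ = N × D, where D is its whole-water fraction. At today's abundance, that gives 4,000, 3,000, 2,000 and 800 cells per mL.
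4. Incubate for 24 hours at the temperature and light level of the collection depth, turning the bottles gently to limit settling.
5. Count again with the same gate. Run a larger volume from the dilute bottles so that you record at least several hundred cells per sample.
6. Calculate net growth in each bottle as k = ln(Nₜ/N₀)/t, with t equal to one day.
7. Fit k = µ − gD to the supplemented bottles. The intercept µ is growth with added nutrients, and g is grazing mortality. Inspect the plot for curvature, which can indicate saturated feeding.
8. Add g to the mean net growth of the unsupplemented bottles to estimate growth at ambient nutrient levels.

Report both rates per day with their confidence intervals. Their ratio, grazing divided by ambient growth, approximates the share of cryptophyte production consumed.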